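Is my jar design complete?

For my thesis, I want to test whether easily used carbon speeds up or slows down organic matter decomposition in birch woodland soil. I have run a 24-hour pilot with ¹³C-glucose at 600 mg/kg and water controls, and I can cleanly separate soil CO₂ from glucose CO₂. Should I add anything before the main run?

Soil-derived CO₂ shows what microbes respire, which can differ from what they decompose. Glucose can suppress it while gross nitrogen mineralisation rises severalfold. Evidence is limited, so check your soil by measuring both.

Spike parallel glucose and control jars with ¹⁵NH₄Cl (99 atom%, about 3 mg N/kg). From KCl extracts at 0, 4 and 24 hours, obtain ammonium-N, M, and its atom% excess, E. For each interval t, calculate the gross rate as [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Agreement between the fluxes strengthens your conclusion. Less native CO₂ with more mineralisation means decoupling, and cannot establish slower decomposition.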